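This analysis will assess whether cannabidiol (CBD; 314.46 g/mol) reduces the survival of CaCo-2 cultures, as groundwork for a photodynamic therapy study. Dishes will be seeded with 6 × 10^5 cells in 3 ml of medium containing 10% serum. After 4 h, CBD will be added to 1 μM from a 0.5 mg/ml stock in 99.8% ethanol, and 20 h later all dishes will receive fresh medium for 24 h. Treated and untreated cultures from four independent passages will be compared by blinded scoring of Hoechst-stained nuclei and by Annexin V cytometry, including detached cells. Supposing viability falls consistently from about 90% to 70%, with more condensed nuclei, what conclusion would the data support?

My first thought is that the treated dishes receive ethanol as well as CBD, while the untreated dishes receive neither, so I need to know how much solvent that involves. A 0.5 mg/ml stock is about 1.59 mM. Reaching 1 μM in 3 ml takes about 1.9 μl, giving 0.063% ethanol by volume, or roughly 11 mM.

Could that cost 20 percentage points of viability? I would expect substantial killing of CaCo-2 cells to need ethanol in the percent range, more than tenfold higher. Even allowing for the cells having been seeded only four hours earlier, 0.063% is a very unlikely explanation. A matched vehicle dish would be a tidy addition, but I would expect it to resemble the untreated one.

I also wonder about dead cells lost at the medium change. If that medium is discarded, early deaths will be missed even though detached cells are collected at the end. That would tend to understate the injury, so it would not explain away the difference. The condensed nuclei also provide evidence independent of the harvesting needed for cytometry.

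I would conclude that 20 hours of exposure to a nominal 1 μM CBD reduces CaCo-2 viability under these conditions, by about 20 percentage points when measured 24 hours later. Annexin V binding together with nuclear condensation is consistent with apoptosis, although it does not establish the pathway. The photodynamic study should therefore include a CBD-only arm to account for this killing.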